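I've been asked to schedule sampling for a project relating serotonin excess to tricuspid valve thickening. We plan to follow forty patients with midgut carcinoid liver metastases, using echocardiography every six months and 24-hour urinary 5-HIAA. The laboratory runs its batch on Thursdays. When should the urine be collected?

Before fixing dates, I notice that we're judging a hormone by its metabolite. An indirect signal can miss real activity if the intervening step fails, much as medium from young brain organoids can lack newly made thyroid hormone, possibly because the cells retain or degrade it.

For that to hurt us, surplus serotonin would have to avoid becoming 5-HIAA. This may be why tumor-bearing mice can show nearly normal values with remodeled valves, although results are inconsistent and anyone using mice should check against urinary serotonin.

But our samples come from people. Humans dispose of serotonin mainly through monoamine oxidase, and 5-HIAA is the established marker for these patients. I'll keep it, with no second analyte. I'll book each collection in the week of the echocardiogram, send the usual diet and medication instructions, and ask for containers back by Wednesday.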